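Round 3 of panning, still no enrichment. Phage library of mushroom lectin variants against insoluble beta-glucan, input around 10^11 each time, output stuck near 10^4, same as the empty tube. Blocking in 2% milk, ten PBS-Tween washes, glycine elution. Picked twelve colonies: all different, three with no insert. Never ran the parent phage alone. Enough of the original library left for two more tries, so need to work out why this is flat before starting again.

You're recovering background, so save the library until parent phage show binding. These are the likeliest causes:

1. The lectin isn't displayed in active form. Many mushroom lectins need to oligomerise. Check the frame, amber suppression if relevant, and display by anti-pIII western. For a phagemid, remove glucose after rescue, grow at 25 to 30°C and try Hyperphage for avidity.
2. Milk is competing through its lactose and glycoproteins. Switch to 1 to 2% BSA in TBS with calcium.
3. Weak binders are washing off. Start with three to five brief washes.
4. The glucan or elution is unsuitable. Confirm that the parent recognises this linkage, limit glycine to ten minutes before neutralising, and infect cells directly with the pellet to catch uneluted phage.

Pan 10^10 parent and insertless phage separately, with and without glucan, comparing milk against BSA and three washes against ten. Look for parent recovery at least tenfold, preferably a hundredfold, above controls. If everything stays flat, try a glucan pull-down with soluble parent lectin. Binding implicates display, while none points to the target or protein.

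Once it works, confirm enrichment from a 1:1,000 parent spike. Meanwhile, amplify one library aliquot on glucose plates at tenfold coverage or more, check inserts and freeze stocks. Restart from those, since round three has probably lost your diversity.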